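In a healthy LysM-EGFP mouse, neutrophils shine bright green and monocytes a middling green, so a line on a histogram separates these immune cells. Once Listeria infection is established in the spleen, the peaks largely merge, possibly because activation or maturity alters the reporter. Independent surface markers are then needed to tell them apart.

The wider difficulty is that an identification rule excludes only the alternatives it was tested against.

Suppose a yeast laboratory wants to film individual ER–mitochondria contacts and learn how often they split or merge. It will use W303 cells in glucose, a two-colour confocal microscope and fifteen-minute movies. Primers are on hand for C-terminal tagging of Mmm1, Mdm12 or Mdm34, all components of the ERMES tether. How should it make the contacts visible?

Whichever it picks, one component will be standing in for a whole structure. If that component also gathers elsewhere, two kinds of object will look the same, as the two immune cells do. Any splitting or merging of the impostors would be entered as the behaviour of contacts.

Which subunit does this is a matter of observation. Tagged Mmm1, which is anchored in the ER, forms foci lacking both mitochondria and partner subunits in roughly one cell in four. The cause is unknown, and growth and mean counts can look fine. Unlike the mouse reporter, it needs no infection to mislead, and no brightness cutoff is known to help.

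The laboratory should tag Mdm12 or Mdm34 at the endogenous locus and give its second colour to the mitochondrial matrix. Each focus should adjoin a mitochondrion throughout its track. A split or merger should count only if it is visible within one plane, with each state lasting a minute.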